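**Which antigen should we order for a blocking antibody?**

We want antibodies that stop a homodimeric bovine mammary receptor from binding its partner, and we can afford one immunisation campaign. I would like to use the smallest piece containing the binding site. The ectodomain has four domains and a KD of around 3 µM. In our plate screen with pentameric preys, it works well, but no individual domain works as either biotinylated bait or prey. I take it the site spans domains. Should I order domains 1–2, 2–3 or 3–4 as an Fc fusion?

**Best answer**

Your antigen choice depends on a map you do not yet have. Those wells show only that binding was not detected in that assay. An isolated domain of a homodimer can be negative both ways round and still bind about as tightly as the ectodomain by surface plasmon resonance (SPR). Run all four biotinylated domains by SPR before ordering any fusion, or you could spend your campaign on the wrong region.

1. Load a streptavidin chip with about 150 response units of tag-only reference. For each domain and the ectodomain, aim for 150 × construct mass / reference mass.
2. Use monomeric partner straight from gel filtration, since multimers and aggregates inflate apparent affinity.
3. Cover about 0.3 to 30 µM. Flow at 20 µl/min for plateaus and 100 µl/min for kinetics.
4. Fit the reference-subtracted plateau R against concentration C using R = Rmax × C / (KD + C). Compare each KD and dissociation rate with those of the immobilised ectodomain.
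5. Calculate the expected Rmax as captured response × partner mass / fragment mass. A much lower fitted value with normal KD suggests a partly active preparation.
6. Give negatives another run at higher density, matching the reference.
7. Make sure duplicates overlay after regeneration, then repeat with independently made protein.

If one domain binds specifically and saturably near the intact KD, it holds the main site and is your leading antigen. You will still need to screen the antibodies for blocking, and you will not have shown that dimerisation is unnecessary. If none binds, check folding and oligomeric state before moving to adjacent pairs and forced dimers. Some tandem repeats do bind only as a pair.

This behaviour is known from just one receptor, so success is not assured. Pairing on the chip and the lack of washes are both possible reasons for it, but neither is proven.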